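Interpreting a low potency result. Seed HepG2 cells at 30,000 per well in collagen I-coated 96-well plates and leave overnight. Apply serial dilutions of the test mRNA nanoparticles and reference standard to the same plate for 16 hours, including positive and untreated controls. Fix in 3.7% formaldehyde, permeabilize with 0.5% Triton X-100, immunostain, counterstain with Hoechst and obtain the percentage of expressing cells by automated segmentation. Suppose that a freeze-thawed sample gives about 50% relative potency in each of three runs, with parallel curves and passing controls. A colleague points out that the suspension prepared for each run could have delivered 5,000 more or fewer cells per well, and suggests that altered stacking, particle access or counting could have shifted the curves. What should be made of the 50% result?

Relative potency is the horizontal distance between two dose–response curves measured side by side. Cells take up the nanoparticles, release some mRNA into the cytoplasm and translate it, and the percentage scoring positive rises with dose. The position of either curve depends on the state of the cells that day, which is why the sample is compared with a reference on the same plate. Anything that shifts both curves by the same factor cancels in the ratio of their EC50 values.

A seeding error of 5,000 cells is about 17% of the target. HepG2 cells do cluster and pile up, so a denser plate could have somewhat poorer particle access or less accurate segmentation. However, one suspension supplies both the sample and reference wells in each run, so they share those effects. To produce a false 50%, density would have to differ systematically between the two sets of wells, or affect one material much more than the other, by enough to double the required dose in all three runs. Modest variation between suspensions offers no plausible way to do that. Indeed, if density did vary between runs, their agreement suggests that the ratio is insensitive to it. The passing controls show that the assay was working, and the parallel curves justify expressing the difference as a single potency value.

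The result should be accepted as a real reduction in activity: about twice as much freeze-thawed sample as reference is needed to give the same percentage of expressing cells. This is consistent with freeze–thaw damage, which can cause particles to aggregate, fuse or leak mRNA. Report approximately 50% relative potency, using the geometric mean of the three runs and its confidence interval. The seeding variation gives no reason to repeat the assay.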